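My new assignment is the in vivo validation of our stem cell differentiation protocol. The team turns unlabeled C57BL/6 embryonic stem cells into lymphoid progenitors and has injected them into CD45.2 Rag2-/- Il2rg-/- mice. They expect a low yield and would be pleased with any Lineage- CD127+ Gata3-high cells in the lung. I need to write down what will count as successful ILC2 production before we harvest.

A low yield is just what the recipients could mimic unaided. Their lungs may hold immature cells matching that description, and our stem cell line is CD45.2 too. Since this isn't seen in every facility, I need to measure it here, in uninjected cage mates given the same conditioning. My criterion will be coexpression of ST2 and CD25, which those resident cells lack, at counts clearly beyond the uninjected mice. That gate should be nearly vacant in them, with wild-type marrow recipients showing that the stain works. Gata3 alone won't validate the protocol.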